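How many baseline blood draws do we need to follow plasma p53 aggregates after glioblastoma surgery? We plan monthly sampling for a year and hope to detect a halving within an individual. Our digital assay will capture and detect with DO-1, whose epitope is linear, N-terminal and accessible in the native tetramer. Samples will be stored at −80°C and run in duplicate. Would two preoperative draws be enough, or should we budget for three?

Best answer: That calculation assumes that halving the analyte roughly halves the signal, yet your sandwich can also be completed by the protein's ordinary multisubunit form. Where normal material contributes to a reading, a large change in the abnormal fraction becomes a small change in the total. Replication narrows the error bars without removing that contribution.

With DO-1 used twice, people without tumours read almost as high as patients, probably because native dimers and tetramers present the epitope repeatedly. A true halving of aggregates could thus look like a slight wobble, and even three baselines might leave you concluding that surgery changes nothing.

Spend the first part of the budget on the antibody pair. DO-1 capture with biotinylated PAb240, a detector for a site revealed by unfolding, separates patients from controls far better. Confirm this by running both detectors on ten or more preoperative plasmas and as many controls drawn and stored identically. Accept the weaker signal if the groups separate and controls approach the blank. Recombinant aggregates are no shortcut, since they flatter DO-1.

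Whether the better assay tracks surgery is still for you to establish. Measure its variation across repeat draws from a few patients, and calculate the number of baselines from that variation.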